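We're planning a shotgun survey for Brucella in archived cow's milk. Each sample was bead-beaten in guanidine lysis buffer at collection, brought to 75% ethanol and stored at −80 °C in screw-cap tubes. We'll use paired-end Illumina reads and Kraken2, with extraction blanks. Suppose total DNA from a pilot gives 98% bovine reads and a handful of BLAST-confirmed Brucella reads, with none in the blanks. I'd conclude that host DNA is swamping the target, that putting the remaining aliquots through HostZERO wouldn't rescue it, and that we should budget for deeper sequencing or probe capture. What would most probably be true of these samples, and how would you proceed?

Is 98% bovine DNA believable for milk? Yes. Milk carries leukocytes and epithelial cells, and each holds over a thousand times as much DNA as a Brucella cell. Host swamping is the natural reading.

Could HostZERO help? It selectively opens animal cells and destroys the exposed DNA, while intact bacteria protect their own. Are your bacteria intact? After bead beating in guanidine, most almost certainly aren't. Bovine and bacterial DNA are now mixed together, and ethanol and freezing won't restore that separation. Washing out the buffer would let the nuclease digest both. I'd expect you to lose the target.

Has storage ruined the DNA? That seems unlikely. Guanidine suppresses nucleases, and sealed tubes of ethanol at −80 °C preserve DNA well. The DNA may have precipitated, but it remains recoverable by extracting the whole aliquot.

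Are the few reads real? Clean blanks make reagent contamination less likely, and BLAST confirmation makes misclassified bovine sequence unlikely. Conserved regions can still match close relatives such as Ochrobactrum, so a handful of reads gives me only provisional identification. More coverage is the remedy, and you already propose that.

Which route gets it more cheaply? Ten times the depth would turn a handful of reads into only a few dozen. Capture selects by sequence and needs no intact cells, so it should gain much more, provided the library holds enough distinct target molecules.

These samples most probably contain well preserved, overwhelmingly bovine DNA with a trace of Brucella DNA. I'm very confident about HostZERO, and less sure how much of the genome you can recover. I'd go ahead as you plan: skip the depletion, extract total DNA and budget for probe capture, carrying your existing blanks through with the samples.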